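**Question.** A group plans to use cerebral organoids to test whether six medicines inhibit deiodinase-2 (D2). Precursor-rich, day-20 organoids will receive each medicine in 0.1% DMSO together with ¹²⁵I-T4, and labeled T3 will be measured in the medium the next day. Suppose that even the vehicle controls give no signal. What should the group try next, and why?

**Model answer.** The design observes a reaction through a later consequence. Because the later step can fail independently, a missing signal need not mean a missing activity. In mouse appetite neurons, an engineered Gs-coupled receptor can promote feeding without inducing the standard marker c-fos, for reasons unknown, while a more direct marker reveals its signaling.

Here the later consequence is release of intact T3. Young organoids can have working D2 without detectable release, possibly because precursors store the product. Abandoning them would waste a usable source of enzyme.

The group should measure D2 in sonicates, with 10 nM unlabeled T3 to compete for deiodinase-3, which could otherwise consume the product. Reasonable starting conditions are 50–100 µg protein, 20 mM dithiothreitol and 1–2 nM T4 plus tracer, for 1–3 hours at 37°C, followed by methanol extraction of the whole reaction. Once controls give linear conversion below 20%, the medicines can be added and their effects reported as changes in enzyme capacity.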